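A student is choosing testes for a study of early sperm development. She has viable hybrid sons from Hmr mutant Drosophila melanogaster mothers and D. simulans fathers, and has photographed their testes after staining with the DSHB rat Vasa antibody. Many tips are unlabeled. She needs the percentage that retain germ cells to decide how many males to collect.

Stain fresh testes with an antibody verified on germ cells of both parental species, and calculate positive tips divided by tips examined.

The reason follows from the two alleles. If a cell contains amounts M of melanogaster Vasa and S of simulans Vasa, a cross-reactive antibody responds to both, whereas the DSHB monoclonal responds only to M. As M approaches zero, the monoclonal loses the cell regardless of S. This can happen in hybrid ovaries from germarium through stage 3. Testes need their own check, so co-stain and count tips that only the cross-reactive antibody labels.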